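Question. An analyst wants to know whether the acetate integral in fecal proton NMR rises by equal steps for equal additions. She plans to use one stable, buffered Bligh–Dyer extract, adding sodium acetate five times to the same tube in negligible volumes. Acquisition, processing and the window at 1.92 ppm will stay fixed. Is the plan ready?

Answer. A window in a crude mixture gathers signal from every source that overlaps it. Similarly, in frozen leaves, the tail of one photosystem's fluorescence is counted in the other's band. Fecal extracts can contain broad background at 1–5 ppm despite sharp peaks, so all six integrals may well be too large.

To mislead, however, that background must either be reported as concentration or differ between the readings compared. She wants only increments within one stable sample. The same extra area enters every reading and cancels from each difference, so it cannot make equal steps unequal. She can run the series as written and compare successive increases.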